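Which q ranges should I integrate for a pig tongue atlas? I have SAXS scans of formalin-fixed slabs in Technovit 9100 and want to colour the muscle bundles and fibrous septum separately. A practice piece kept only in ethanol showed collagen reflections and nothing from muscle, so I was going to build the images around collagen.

Your ethanol piece cannot predict the embedded pattern, and neither can the septum's toughness. Technovit 9100 can reverse what you saw, eliminating collagen peaks while retaining both muscle peaks at around 1.4 times their fresh q. Search summed equatorial data near 0.25 and 0.43 nm⁻¹, then integrate the peaks you find above background. Add a collagen colour only if the summed septum pattern shows meridional orders of a 64–67 nm repeat. Otherwise, outline it by staining. Support for these numbers is slim and bovine, so compare with fresh tongue.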